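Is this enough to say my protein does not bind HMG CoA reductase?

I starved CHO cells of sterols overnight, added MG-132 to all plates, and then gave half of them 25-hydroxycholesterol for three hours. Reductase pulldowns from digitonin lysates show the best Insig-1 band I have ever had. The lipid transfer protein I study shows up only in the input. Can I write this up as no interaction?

For now, you can only say that binding was undetected in proteasome-inhibited cells. MG-132 can boost reductase and Insig-1 recovery yet diminish binding of UBIAD1, a real partner. The evidence is slight, so test whether your protein behaves similarly.

Shorten the treatment to 45 minutes with vehicle or 1 µg/ml 25-hydroxycholesterol and omit MG-132, using more cells if needed. Run an inhibited pair beside it. Compare background-corrected partner signal per unit of precipitated reductase, and confirm that sterol recruits both Insig-1 and UBIAD1 without the drug before trusting a blank lane.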